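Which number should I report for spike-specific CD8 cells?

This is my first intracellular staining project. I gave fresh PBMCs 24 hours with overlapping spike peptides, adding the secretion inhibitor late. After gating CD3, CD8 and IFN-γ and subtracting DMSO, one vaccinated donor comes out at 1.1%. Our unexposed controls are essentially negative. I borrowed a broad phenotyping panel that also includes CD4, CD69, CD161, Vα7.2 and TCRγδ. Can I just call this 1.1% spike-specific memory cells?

Best answer: Regate first, because much of that figure could come from cells that never recognised spike. In a day-long culture, real memory cells secrete IFN-γ that prompts MAIT, γδ and NK cells to make their own. Unexposed donors and DMSO wells lack the initiating response, so the extra signal looks just like memory. Requiring CD69 won't help, as bystanders express it as well.

MAIT cells matter most for CD8. If they form a fraction f of your gate:

Apparent response = (1 − f) × conventional response + f × MAIT response.

Purely as arithmetic, if f were 8% and a tenth of them responded, a real 0.3% would appear as roughly 1.1%.

Luckily, you have the right markers. From live CD3+ singlets, throw out TCRγδ+ events and the Vα7.2+CD161-high cluster. Now gate CD8 and IFN-γ, using the cleaned CD8 count as your denominator. Copy those gates to DMSO and subtract. Backgate your original positives to see which lineages they belonged to. Next time, an eight-hour stimulation should largely spare you the problem.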